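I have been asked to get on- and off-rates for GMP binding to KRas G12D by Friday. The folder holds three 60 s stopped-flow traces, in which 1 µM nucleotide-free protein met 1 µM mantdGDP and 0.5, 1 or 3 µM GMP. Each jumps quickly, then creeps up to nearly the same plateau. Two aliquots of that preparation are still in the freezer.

I am tempted to assign all the creep to GMP leaving, but empty KRas can creep by itself. Perhaps a quarter may start out unable to bind and convert slowly. Crediting that to GMP should inflate its on-rate, possibly approaching twofold, and depress its off-rate if conversion is slower than replacement. The state is inferred and the biases are only predicted, so I need to test our preparation.

My first job is therefore to thaw an aliquot and record 60 s with mantdGDP alone, at unchanged concentrations and Mg²⁺. I will fit one-step binding by numerical integration. Equal concentrations give a hyperbolic tail anyway, so only a rise beyond that counts.

If I find one, I will add N ⇌ R (non-binding to competent, forward ka, reverse kb) to the two binding reactions, starting with a fraction ka/(ka + kb) competent. Otherwise, two reactions suffice.

Then I will fit all four traces with shared constants, holding the probe's off-rate at 10⁻⁴ s⁻¹. I will report GMP's rates only if that fit also reproduces the GMP-free trace.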